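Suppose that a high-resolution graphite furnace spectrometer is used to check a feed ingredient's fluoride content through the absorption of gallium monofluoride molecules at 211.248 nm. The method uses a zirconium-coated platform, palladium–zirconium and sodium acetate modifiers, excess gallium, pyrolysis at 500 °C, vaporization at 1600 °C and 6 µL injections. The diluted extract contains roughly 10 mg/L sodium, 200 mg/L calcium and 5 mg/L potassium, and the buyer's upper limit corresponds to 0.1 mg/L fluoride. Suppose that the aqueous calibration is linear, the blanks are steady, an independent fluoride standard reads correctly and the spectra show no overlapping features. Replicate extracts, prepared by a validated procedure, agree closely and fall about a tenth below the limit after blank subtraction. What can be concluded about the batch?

Your reading is about 0.09 mg/L, so a loss of just over a tenth of the signal would be enough to disguise a failing batch. Fluoride could have been left behind during extraction, but the validated procedure makes that unlikely. Contamination or overlapping absorption would tend to raise the result, and your steady blanks and clean spectra argue against both.

Once in the furnace, however, fluorine is counted only if it survives pyrolysis and pairs with gallium. Could the alkali metals divert it? A 6 µL injection brings just 60 ng of sodium and 30 ng of potassium, and you already add sodium deliberately to standards and samples alike, so these should change little.

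Calcium is another matter. At 200 mg/L it is 5 millimolar, whereas fluoride at the limit is about 5 micromolar, giving nearly a thousand calcium atoms for each fluorine. As the droplet dries, calcium can trap fluoride as calcium fluoride, which is very stable and evaporates far less readily than gallium's fluorides. In the vapour, calcium monofluoride has a bond nearly as strong as that of gallium monofluoride, so excess gallium does not guarantee complete capture. Fluorine taking either route simply goes missing from your line, without needing to leave any spectral trace. The calibration solutions and independent standard do not test this, since they lack the extract's calcium, and replicates would agree because each suffers the same loss. With 20 percent suppression, for example, your 0.09 would really be about 0.11 mg/L.

The batch therefore cannot yet be declared compliant, nor has it been shown to fail. I think a low bias from calcium is likely enough to threaten this margin, though its size needs measuring. Quantify the same extracts by standard additions, staying within the linear range, and compare the slope with the aqueous one. A shallower slope would confirm suppression. Accept the batch only if the standard additions result, including its uncertainty, lies below 0.1 mg/L.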